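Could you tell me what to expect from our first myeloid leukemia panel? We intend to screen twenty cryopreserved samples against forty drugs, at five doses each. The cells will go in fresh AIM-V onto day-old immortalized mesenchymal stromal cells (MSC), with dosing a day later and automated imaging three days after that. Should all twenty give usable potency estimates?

I wouldn't count on it. Your measurement relies on a living support keeping its shape when newcomers are added. Health beforehand doesn't guarantee that, and when such a support gathers into lumps, image analysis loses track of individual cells.

Here, primary leukemia cells in fresh serum-free medium can detach the MSC. Nobody knows why. Limited experience suggests allowing for it in roughly a quarter of screens, and myeloid samples may be more prone. Affected plates give too few MSC and scattered leukemia counts, so a patient could look sensitive or resistant by accident.

Deliver every sample in MSC-conditioned medium, which reduces detachment with no evident shift in drug response. Three days before thawing, rinse separate, 70% confluent MSC dishes with PBS and switch them to AIM-V. On thawing day, centrifuge that medium and use it at once, undiluted, to suspend the blasts. Add one volume gently to the two volumes of AIM-V already over the assay MSC. Some failures will remain, so look for holes and clumps before dosing and at readout, and repeat any screen with strong detachment.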